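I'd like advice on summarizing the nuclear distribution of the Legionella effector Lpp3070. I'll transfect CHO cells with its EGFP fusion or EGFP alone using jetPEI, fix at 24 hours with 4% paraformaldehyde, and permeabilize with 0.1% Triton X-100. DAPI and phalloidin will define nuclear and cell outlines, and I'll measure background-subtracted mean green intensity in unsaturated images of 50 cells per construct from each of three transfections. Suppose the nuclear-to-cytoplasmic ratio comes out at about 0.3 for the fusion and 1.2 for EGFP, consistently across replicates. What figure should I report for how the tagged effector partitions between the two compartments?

The camera responds to fluorescent EGFP whether or not Lpp3070 is still attached, so I first ask whether cleavage could produce this pattern. Free EGFP enters the nucleus readily, as the control's 1.2 shows. Released tag would therefore pull the fusion's ratio upward, and could not create the nuclear depletion. If the fusion were completely cleaved, I would expect it to resemble the control. Partial cleavage could matter for the residual signal, since free tag supplying about a quarter of the cytoplasmic fluorescence would explain all of the 0.3. That is possible, though nothing here points to it, and it would only mean that the intact protein is more strongly excluded.

Next I ask what I would see with no fusion in the nucleus at all. It would not be zero, because cytoplasm above and below the nucleus contributes light, particularly in widefield images, and autofluorescence adds a little. This also tends to make the exclusion look weaker, so it cannot reverse the finding, but it stops me from treating 0.3 as proof of a nuclear pool.

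Should I divide by the control to get 0.25? That would assume that EGFP's slight nuclear excess is a multiplicative error shared by both constructs. It may partly reflect cell thickness and accessible volume, which need not affect a largely excluded protein in the same way. The adjustment is small and adds an assumption I don't need.

I would report a nuclear-to-cytoplasmic mean fluorescence ratio of about 0.3, alongside 1.2 for EGFP, with the spread across the three transfections. The tagged effector is predominantly cytoplasmic, with nuclear signal roughly threefold dimmer. This is an intensity ratio, so it does not mean that 30% of the protein is nuclear, and it does not imply active export, since size alone may keep the fusion out. An anti-GFP blot and confocal sections would be needed only to claim a real minor nuclear pool.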